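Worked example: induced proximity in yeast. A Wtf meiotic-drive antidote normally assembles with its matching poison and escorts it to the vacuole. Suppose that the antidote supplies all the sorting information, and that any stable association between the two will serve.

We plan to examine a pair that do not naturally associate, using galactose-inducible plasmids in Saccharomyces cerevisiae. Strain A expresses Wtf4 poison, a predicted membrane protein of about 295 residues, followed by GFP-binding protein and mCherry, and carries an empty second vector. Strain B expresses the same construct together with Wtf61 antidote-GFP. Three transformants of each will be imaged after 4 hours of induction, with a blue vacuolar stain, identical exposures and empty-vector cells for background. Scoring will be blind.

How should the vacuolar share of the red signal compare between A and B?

Once galactose induction begins, a new poison molecule enters membranes and starts assembling with others. In A it has no escort, so it should remain largely outside the vacuole. In B, antidote is made at the same time, and GFP-binding protein grips folded GFP tightly while ignoring mCherry. By the stated assumption, that link is enough for delivery.

The bulky tags could interfere by masking the antidote's sorting signal or being unable to reach each other. To erase the difference, however, they would have to prevent nearly all capture or sorting. These domains fold independently, and tags on corresponding ends of related proteins probably face the same side of the membrane. The green channel will also show whether the antidote traffics and meets the poison. Tags might alter killing or rescue, but the measurement here is location, which requires neither.

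Timing could also matter, since the cell is accumulating poison while the tags mature. Induction, maturation and transport each take roughly tens of minutes to an hour or so, provided the cells are not emerging from glucose repression. Four hours therefore allows substantial delivery, beginning before much poison has built up. On arrival, mCherry tolerates vacuolar acidity and proteases, so it stays visible through staining and mounting even if GFP fades.

The vacuolar share of red signal should be clearly higher in B than in A. B should show red within or against the blue-stained vacuole, with some still in transit, while A should show mainly puncta or membrane signal elsewhere.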